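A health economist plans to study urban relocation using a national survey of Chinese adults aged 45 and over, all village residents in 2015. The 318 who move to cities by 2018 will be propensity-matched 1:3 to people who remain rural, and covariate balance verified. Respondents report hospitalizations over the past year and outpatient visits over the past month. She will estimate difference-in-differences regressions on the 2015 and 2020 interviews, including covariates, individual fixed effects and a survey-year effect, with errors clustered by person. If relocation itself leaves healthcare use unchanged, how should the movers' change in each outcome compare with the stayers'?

The year effect removes only what both groups experienced, so I would consider whether COVID-19 disrupted care more in cities. This matters most for hospitalizations, whose recall window includes the early 2020 lockdowns, while past-month visits depend on interview timing. However, villages also restricted travel, and rural patients rely on county and city hospitals, so much of the disruption was shared. As a rough estimate, an extra 10% urban decline from 0.25 admissions a year and 0.4 visits a month would produce gaps of 0.025 and 0.04. With this sample, the standard errors are plausibly about 0.06 and 0.1. The extra decline would need to approach half of normal use to look like a clear effect, which is unlikely.

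Illness after 2015 could also prompt a move to live near children, which baseline matching would miss. If that applied to an extra 5% of movers and added half an admission annually, the bias would again be only about 0.025, and upward. Others will move because they are fit to work.

You should expect movers and stayers to change by about the same amount on both outcomes, giving estimates near zero with intervals that probably include it. Both groups' use may shift considerably, and a small gap between them should not be attributed confidently to relocation.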